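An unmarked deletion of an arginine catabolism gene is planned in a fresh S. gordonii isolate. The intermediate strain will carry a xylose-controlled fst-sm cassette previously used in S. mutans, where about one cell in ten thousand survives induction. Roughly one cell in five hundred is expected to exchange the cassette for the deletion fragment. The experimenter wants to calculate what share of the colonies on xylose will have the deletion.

First measure survival in this isolate, at this locus, using cassettes whose repressor alleles you have sequenced. Plate dilutions of several clones for each variant, and define R as CFU/mL without xylose divided by CFU/mL with it.

To see why, plate N cells with replacement frequency f. About Nf have lost the cassette and grow, while about N/R retain it and survive anyway. The edited share is therefore p = f/(f + 1/R). All n picks miss with probability (1 − p)^n, so 95% confidence requires n = ln(0.05)/ln(1 − p).

With f = 0.002, borrowing R = 10,000 predicts that about 95% of colonies are correct. But that value fits both XylR(A7T) and XylR(A7S) in S. mutans, and they diverge in S. gordonii. A7T gives R near 1,000, making two thirds correct and three picks sufficient. A7S gives R near one, requiring roughly 1,500 picks.

Those are single-strain estimates, and any variant could fail in a fresh isolate. Start with A7T, require R of at least 1,000 with normal uninduced growth, and change variants if R approaches one.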